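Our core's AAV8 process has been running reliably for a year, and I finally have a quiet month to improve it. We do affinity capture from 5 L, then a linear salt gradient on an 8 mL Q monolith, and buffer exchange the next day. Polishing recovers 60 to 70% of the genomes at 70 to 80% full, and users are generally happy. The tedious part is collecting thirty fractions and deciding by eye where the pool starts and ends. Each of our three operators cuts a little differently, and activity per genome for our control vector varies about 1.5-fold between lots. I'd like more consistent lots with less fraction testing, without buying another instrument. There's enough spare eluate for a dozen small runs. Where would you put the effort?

I'd put the effort into a fixed UV pooling rule and immediate neutralization. Your recovery and fullness are respectable, so the separation needs little work. Operator cuts are one known variable, and if the pool sits overnight at elution pH, that could be another.

Start with last year's chromatograms, which cost no eluate. Assuming you record both wavelengths, try opening the pool when baseline-corrected A260/A280 rises through about 1.15 to 1.2, and closing when A260 falls to 10 to 15% of the full peak's height, or at the valley before any late peak if that comes first. Tune those values against your best lots. With one wavelength, use the valley and a percentage of peak height. Also assay retained control lots together on one plate with fresh titers, because 1.5-fold could easily be assay variation.

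Spend three runs on a 1 mL monolith at matched load per mL and gradient length in column volumes, collecting fine fractions to confirm the boundaries. Split those pools between your usual overnight hold, immediate neutralization to about pH 7.5, and same-day exchange, then compare activity. If neutralization matches same-day exchange, preload the collection vessel with buffer and keep your schedule.

In one of those runs, try 10 mM MgCl2 in both buffers if you use less, diluting the load without it. AAV8 capsids with exposed VP1 N termini can hide in the full peak, and magnesium helps resolve them as a late peak that is easier to cut consistently. They may be less potent, so keep the change if that peak separates and shows lower activity per genome. Expect a modest gain: removing 15% of the genomes improves potency at most about 1.2-fold.

Use three more runs to challenge the rule with half load, double load and a different lot or construct. Give another three to a step method, with an empty wash just below the conductivity where fulls emerge, followed by one elution step that leaves any late peak for the strip. Steps make collection easier, but are sensitive to small buffer and feed changes, so keep the gradient unless they clearly hold up. Use the last three for each operator to run the chosen method independently, with fixed buffer recipes and load conductivity.

Then confirm at 8 mL, collecting just a front shoulder, main pool and tail. Test the pool for titer, fullness and activity, and keep the neutralized shoulders until it passes. Check the delay volume between detector and collector when transferring the rule, since an error there shifts the cuts much more on the small column.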